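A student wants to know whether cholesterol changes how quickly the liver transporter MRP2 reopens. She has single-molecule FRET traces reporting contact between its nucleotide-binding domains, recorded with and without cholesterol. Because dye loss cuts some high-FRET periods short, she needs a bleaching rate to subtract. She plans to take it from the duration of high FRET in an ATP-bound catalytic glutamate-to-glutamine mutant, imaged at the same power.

A high-FRET period survives only while the protein stays closed and the dyes still work. For independent, exponential processes, the probabilities multiply:

S(t) = exp(−t/τ_closed) × exp(−k_bleach × t).

Hence 1/τ_observed = 1/τ_closed + k_bleach. Her plan assumes that the mutant's first term is negligible.

Wild type stays closed for roughly 1/k_hydrolysis + 1/k_reopening, whereas the mutant exits by undoing closure, after 1/k_reverse. With fast hydrolysis and similar opening rates, these lifetimes match. If both were 30 seconds and the dyes lasted 100, she would infer a dye lifetime near 23 seconds and subtract away the entire reopening rate.

She should measure occupancy and dwell time for both the mutant and wild type with 1 mM orthovanadate, alongside untrapped protein, keeping 5 mM Mg-ATP and saturating substrate present. Either trap can fail. A usable one must far outlast both untrapped closures and the dyes.

Otherwise, she should censor segments at opening and calculate k_bleach as irreversible losses while closed divided by total closed time. Subtracting this from each condition's 1/τ_observed gives the reopening rates to compare.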